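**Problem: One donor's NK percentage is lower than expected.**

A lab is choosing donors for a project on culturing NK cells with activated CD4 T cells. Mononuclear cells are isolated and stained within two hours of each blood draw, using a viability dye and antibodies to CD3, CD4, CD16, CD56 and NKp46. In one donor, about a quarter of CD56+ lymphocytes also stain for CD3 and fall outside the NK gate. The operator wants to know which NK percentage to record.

**Action:** Keep the conventional CD3−CD56+ gate and record the percentage it gives.

**Reason:** CD3 exclusion becomes unreliable after NK cells have been cultured in contact with activated T cells. They can then acquire surface CD3 and stain dimly for CD4, so they need to be identified by a dye applied before mixing or by positive NK markers. This sample was stained straight after the draw and has never been in such a culture. Its CD3+CD56+ cells are best read as CD56-expressing T cells, a normal blood population that varies widely between people. Including them would inflate the NK percentage.

**Procedure:**

1. Check compensation with single-stained controls, and confirm that the flow was stable during acquisition.
2. Gate lymphocytes by forward and side scatter, making the gate wide enough to include the slightly larger, more granular NK cells.
3. Remove doublets by plotting pulse area against height, then remove dead cells with the viability dye.
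4. Plot CD3 against CD56. Place the CD3 boundary between the negative population and the T cells, and use a fluorescence-minus-one control if the lower edge of CD56 is unclear.
5. Select CD3−CD56+ events, including both CD56-bright and CD56-dim cells. Use NKp46 and CD16 as supporting markers, remembering that CD56-bright cells often have little CD16.
6. Calculate NK percentage as 100 × (CD3−CD56+ events/live single lymphocytes). List CD3+CD56+ cells separately if they are of interest.
7. Apply the same gating sequence to every donor.

**If the value is still low:** Repeat the stain to rule out a pipetting error. If it agrees, accept the result, since NK frequency differs considerably among healthy donors. Allow for the lower frequency when deciding how much blood to collect from this person.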